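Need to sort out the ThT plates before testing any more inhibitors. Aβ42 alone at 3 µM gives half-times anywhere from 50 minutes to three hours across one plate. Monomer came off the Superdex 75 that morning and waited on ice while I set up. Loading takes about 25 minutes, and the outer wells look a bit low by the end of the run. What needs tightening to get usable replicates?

My best bet is uneven nucleation during that 25 minute load, with evaporation adding to it. Aβ42 at 3 µM can start aggregating as the wells warm, and seeds can form even while it waits on ice.

Prepare buffer, ThT and inhibitors before running the column. Collect only the centre of the monomer peak into low-binding tubes, dilute promptly into one cold master mix, and aim to start within 30 minutes. Keep the plate cold and load in under five minutes with a multichannel, reverse pipetting to avoid bubbles. Never vortex the monomer.

Use non-binding half-area plates with 80 to 100 µL per well, fill the perimeter with buffer, and seal firmly with optical film. Preheat the reader to 37°C, turn shaking off and fix the read interval, since plate movement itself accelerates aggregation.

To separate the causes, plot your existing half-times against loading order and position. A trend with order points to timing, while an edge pattern suggests evaporation or uneven heating. Random scatter suggests bubbles, dust or well surfaces.

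Then run a peptide-only plate, aiming for half-times within about 10 to 15% of the mean. If it still scatters, redissolve fresh peptide in 6 M guanidine hydrochloride, clean the column with NaOH and gel filter twice. Adding 1 to 2% preformed seeds is a robust fallback, though it hides effects on primary nucleation.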